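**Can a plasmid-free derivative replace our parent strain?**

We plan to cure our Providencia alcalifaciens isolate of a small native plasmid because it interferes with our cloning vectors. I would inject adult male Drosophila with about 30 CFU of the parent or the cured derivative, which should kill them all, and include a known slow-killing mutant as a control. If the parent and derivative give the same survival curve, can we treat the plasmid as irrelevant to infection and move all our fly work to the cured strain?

**Best answer**

Add a comparison just below the dose that kills every fly, with equal viable counts of both strains. If 30 CFU of the parent kills everything within three days, try about 10 CFU, and adjust until a few parent-infected flies survive.

In male D. melanogaster injected at 25°C, at least one mutant of a P. alcalifaciens strain kills normally at about 30 CFU but later and less often than wild type at about 10. If your derivative behaved that way, you would carry an unnoticed defect into every later project. Your slow-killing control cannot exclude this, because one dose can expose one mutant and miss another.

Inject over 50 flies per group on the same day, include a buffer control, and plate each inoculum. Count survivors every 2–6 hours for about four days and apply a log-rank test.

If a difference repeats at matched counts, keep the parent, and test whether restoring the plasmid restores killing before blaming its loss. If the curves overlap at both doses, record that no difference was detected and adopt the derivative for work in that range.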